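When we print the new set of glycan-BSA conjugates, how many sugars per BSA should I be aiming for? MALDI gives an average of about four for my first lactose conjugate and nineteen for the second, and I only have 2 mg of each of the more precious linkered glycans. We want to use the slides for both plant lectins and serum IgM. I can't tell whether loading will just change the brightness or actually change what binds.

Aim for about 15 to 20 per BSA. Loading changes what binds as well as brightness, because IgM and many lectins depend on suitably spaced sugars. Sparse conjugates lose weak binders but can discriminate better.

1. Print both lactose conjugates at equal protein concentration and compare RCA-I and a few sera across dilutions.
2. Start each precious glycan with 0.5 mg, using the ratio and concentrations that gave nineteen. Scale down the BSA to match, since 100 to 200 µg of conjugate prints many slides.
3. Check by MALDI, then make a version with about four wherever material allows. Diluting a dense conjugate with BSA won't reproduce that spacing.

Keep loadings similar between glycans you compare, and print plain and linker-only BSA, since sera can bind either.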